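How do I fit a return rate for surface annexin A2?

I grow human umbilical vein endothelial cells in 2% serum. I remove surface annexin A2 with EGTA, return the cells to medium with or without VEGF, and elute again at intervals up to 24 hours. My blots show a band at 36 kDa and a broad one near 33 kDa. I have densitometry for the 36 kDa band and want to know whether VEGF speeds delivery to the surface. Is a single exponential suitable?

Hold off on fitting. Your 36 kDa signal reflects delivery minus losses, and the broad band shows that one loss is N-terminal clipping. A change in clipping would look like a change in delivery.

Plasmin is the natural suspect, since annexin A2 promotes its formation. However, the 33 kDa form can come mainly from a chymotrypsin-like activity, probably in the serum, even at 2%. The two enzymes appear to cut about five residues apart, so their products run together. Block either and the other keeps cutting. Repeat the time course with both blocked:

1. Strip with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C.
2. Start recovery in medium already containing **30 µM chymostatin and 0.66 µM α2-antiplasmin**. Add chymostatin fresh because it is short-lived in water. Cells reportedly tolerate the pair for 24 hours.
3. Include wells with neither inhibitor and with each alone. Run unstripped cells separately, since plasmin's share is more evident after stripping.
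4. Elute with EGTA, resolve 30–36 kDa well, and probe with a C-terminal antibody. Load lysate of stripped cells as your full-length reference.
5. Inspect band position and shape. A sharpened or shifted fragment suggests that one protease is still working. Accept the protection only when signal below 36 kDa is very faint.
6. Test your serum and supplement with a chromogenic chymotrypsin substrate, and take even low activity seriously.
7. Clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot them. Plasmin inhibitors, including this pair, can increase release of membrane-bound annexin A2.

Then fit the protected 36 kDa signal, calling it net surface accumulation and reporting release beside it. The support for this approach is qualitative, comes from one endothelial line, and leaves the chymotrypsin-like enzyme unidentified, so let your single-inhibitor wells confirm it.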